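After three days in low oxygen, natural killer cells in mixed blood cultures make less interferon than controls. After seven they make more, probably because the controls have divided and lost output. A harvest at one week conceals the initial suppression.

Macrophages, another immune cell, can release a burst of inflammatory signals on their first day of stimulation. Changing the medium to remove the stimulants also removes that burst, and later collections make different subtypes seem alike. In both cases, the informative difference has passed before measurement begins.

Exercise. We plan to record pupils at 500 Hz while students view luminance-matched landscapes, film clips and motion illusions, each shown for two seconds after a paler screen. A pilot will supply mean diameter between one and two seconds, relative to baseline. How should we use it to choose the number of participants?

Solution. Any sample size would rest on a score that starts well after the trigger, when a brief effect may be fading. The omitted second corresponds to the discarded medium or the missed third day. Categories can separate at about 350–500 ms, and illusions produce a constriction that is already reversing around one second. Our score would put illusions too high, however many people we recruited.

Rescore before calculating power. Use the full two-second mean as the primary outcome, and fit slopes over about 400–650 ms, confirming the timing in the pilot traces. Include similar patterns without apparent motion, ideally matched in contrast and spatial frequency, to test physical explanations. Then base recruitment on within-participant differences in both measures.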